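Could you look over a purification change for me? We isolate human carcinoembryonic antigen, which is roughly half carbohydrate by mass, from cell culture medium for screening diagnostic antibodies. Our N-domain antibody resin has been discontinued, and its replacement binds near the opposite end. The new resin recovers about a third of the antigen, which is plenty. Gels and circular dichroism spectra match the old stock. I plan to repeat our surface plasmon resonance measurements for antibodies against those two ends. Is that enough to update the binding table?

Please remeasure the antibodies against the middle domains too. Your antigen is a mixture of glycoforms, and the third you recover may carry different glycans along its whole length. Binding can therefore change far from either resin's epitope while purity and folding look identical. The old stock could be equally unrepresentative.

The essential experiment is to purify portions of one batch of medium on the new resin, on any remaining old resin, and by a less selective route with high recovery. Finish them all with the same size-exclusion step.

Capture equal amounts on the sensor and test each epitope group, without treating any antibody as a constant standard. Titrate Fabs to obtain the number bound per antigen: (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). Compare this separately from dissociation, and follow up discrepancies with site-specific glycan mass spectrometry.

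Use whichever route retains the epitopes your diagnostics need. I am extrapolating from HIV envelope protein, where the glycan link is correlative, so only your comparison can establish the direction and size of any shift.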